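A purification can change the answer whenever the things being measured differ in their chance of getting through it.

In tea testing, adding water before a mildly acidic acetonitrile extraction reduces the signal from contaminating alkaloids. They are charged under those conditions, and probably stay in the watery layer that is thrown out.

In antigen purification, an antibody column keeps only some molecules of a sugar-coated protein. These look correctly folded, but bind other antibodies differently, probably because their sugars differ. The first case distorts the amount, and the second the composition.

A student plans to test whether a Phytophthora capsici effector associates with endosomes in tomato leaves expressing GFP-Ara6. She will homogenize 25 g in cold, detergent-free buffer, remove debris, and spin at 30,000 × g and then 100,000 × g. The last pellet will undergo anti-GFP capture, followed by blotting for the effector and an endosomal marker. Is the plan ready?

Her conclusion concerns all labelled compartments, yet only those surviving an earlier spin get tested. Both amount and composition could shift.

| Role | Tea | Antigen | Leaves |
|---|---|---|---|
| Sorting step | Partition | Column | 30,000 × g spin |
| Portion lost | Water layer | Unbound molecules | Larger compartments |
| Risk | Low signal | Atypical subset | Effector-poor subset |

The mechanisms differ, but the pattern warns of a false negative. A good marker band, like correct folding, would not show that the sample is representative.

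In Nicotiana benthamiana infected with P. infestans, effectors co-purify with Ara6 or clathrin mainly from the 30,000 × g pellet, even when both crude pellets contain bait and effector. Tomato may behave similarly, so she should provisionally make that pellet her primary fraction. To check, she should resuspend both pellets without detergent, capture them separately, and compare total effector and effector per captured bait in eluates from equal tissue.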